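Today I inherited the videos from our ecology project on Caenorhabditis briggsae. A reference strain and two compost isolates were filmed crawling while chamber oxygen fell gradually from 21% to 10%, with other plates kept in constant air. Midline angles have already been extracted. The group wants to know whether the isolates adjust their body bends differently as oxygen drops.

One curvature total per worm would be convenient, but an animal that turns more usually undulates less. Responsive and unresponsive isolates could therefore look alike. Averaging signed angles wouldn't settle it, since bends to opposite sides cancel.

I'll derive one set of principal components from the reference strain's runs and turns and apply it to everybody. Projecting a posture θ onto the leading pair gives its wave, u = (θ·e₁)e₁ + (θ·e₂)e₂. I'll score undulation as Σ|uᵢ| and turning as Σ|θᵢ − uᵢ|. Keeping only forward frames, I'll align both scores to the ramp, average within each animal, and compare against constant air. The ordinary total can go alongside them.

I'm borrowing this from C. elegans, so it needs checking here. Four components should hold roughly 85% or more of the variance, the reconstructed wave should travel down the body, and the turning score should follow track curvature without being driven by tracing errors. Only after seeing both scores stay level will I describe an isolate's bending as unchanged.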